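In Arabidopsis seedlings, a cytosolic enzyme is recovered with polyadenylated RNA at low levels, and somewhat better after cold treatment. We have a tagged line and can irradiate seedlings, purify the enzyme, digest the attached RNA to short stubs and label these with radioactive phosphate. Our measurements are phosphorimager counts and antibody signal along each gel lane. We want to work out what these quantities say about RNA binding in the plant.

Most people would first divide the counts at the predicted mass by the total tag signal. To see why that can fail, suppose that the enzyme exists in several forms with different mobilities.

Form i gives an unsaturated tag signal Tᵢ. If a fraction xᵢ carries crosslinked RNA, labeled with efficiency eᵢ, its counts above background are Rᵢ = kTᵢxᵢeᵢ, where k is constant across the membrane. The procedure follows from this relation.

1. The counts must belong to the enzyme. Wash with 1 M NaCl and run inputs and precipitates from tagged seedlings with and without UV, untagged seedlings and a known binder.
2. A form with small T and large x can dominate the counts anywhere in the lane. Image the complete membrane, probe it for the tag with long exposures too, and match bands at all sizes. Both signals should be absent from untagged plants. Unmatched counts may be a partner's.
3. Rearranging gives Rᵢ/Tᵢ = kxᵢeᵢ, so score each form separately. For a form with share f, dividing by total tag gives only f times its proper score. Purification can alter shares, so estimate cellular abundance from inputs.
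4. The score contains e. A blank main band therefore cannot establish that x is zero.
5. Attached RNA can alter mobility. An unlabeled tag band at the same position without UV excludes that explanation. If the band requires UV, titrate RNase and consider an adduct or crosslinked partner.
6. Nothing in the equation, or the no-UV lane, says when a form arose. Especially for faster bands, test for accumulation in incubated extract, reduction by protease inhibitors and disappearance with the opposite end tagged. Report a subpopulation only after excluding cleavage following lysis.
7. If more of this form explains the better capture in the cold, its T and R should increase together in chilled seedlings.

Such subpopulations have little precedent, and mobility cannot distinguish a modification, an isoform and an SDS-stable complex. Check yours by denaturing repurification and mass spectrometry.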